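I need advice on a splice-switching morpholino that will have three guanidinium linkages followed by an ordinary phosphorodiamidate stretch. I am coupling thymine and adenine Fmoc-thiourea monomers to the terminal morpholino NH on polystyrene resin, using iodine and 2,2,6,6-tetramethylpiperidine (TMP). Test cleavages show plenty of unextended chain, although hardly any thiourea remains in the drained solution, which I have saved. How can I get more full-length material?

Your base is probably consuming the monomer. TMP is a secondary amine, and its methyl groups do not stop it competing with a morpholino NH for the carbodiimide that iodine produces. Lowering the dose would leave that side reaction available.

1. Examine the saved solution for a TMP adduct, whose neutral mass is the monomer's plus 107.16 Da.
2. Swap all the TMP for N-ethylmorpholine (NEM). This matters most, because a tertiary amine cannot tie up monomer as a stable guanidine.
3. Be generous with NEM, since a large excess helps the coupling without stripping Fmoc. Try 1.2 equivalents of iodine and 10–20 of NEM relative to thiourea. Those ratios are starting points, so check them on small resin portions.
4. Use dichloromethane alone to swell the resin and dissolve the thymine monomer. Add iodine, then NEM, then thiourea.
5. Do these couplings by hand, as precipitated sulfur can plug tubing, and verify each by test cleavage.
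6. Move the resin to the synthesizer for the phosphorodiamidate stretch.

Support extends only to thymine and adenine monomers and four guanidinium linkages, so pilot anything beyond that.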